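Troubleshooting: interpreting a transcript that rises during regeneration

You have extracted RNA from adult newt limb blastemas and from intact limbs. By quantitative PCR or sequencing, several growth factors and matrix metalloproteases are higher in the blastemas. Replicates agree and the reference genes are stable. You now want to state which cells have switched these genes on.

Test the red blood cells before crediting mesenchyme or epidermis. Newt erythrocytes are nucleated and carry transcripts for TGFβ1, BMP2, other growth factors and several matrix metalloproteases. They gather in dilated stump vessels and later clump in the distal blastema, so bulk expression can rise while resident cells stay unchanged. More replicates will not separate these explanations.

1. Run each target in whole blood beside blastema and intact limb.

2. If blood is positive, separate erythrocytes from leukocytes. Wash the cells on a 15 µm mesh, then spin those retained through 30% Ficoll at 100 g for 20 minutes. Confirm purity under the microscope and repeat the assay. Include controls without reverse transcriptase, because these cells contain genomic DNA.

3. Localize the transcripts by in situ hybridization at the stage you sampled. This is what assigns the source. Identify erythrocytes and vessel walls, and see whether positive cells lie inside vessels, since nuclear stains label red cells too. Use negative controls for autofluorescence. Antibody staining is weaker evidence because protein can leave the cell that made it.

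4. For an extra, unvalidated check, measure an adult globin transcript in every sample. Using linear quantities, estimate the erythrocyte share as (target/globin in purified erythrocytes) ÷ (target/globin in tissue). This assumes that circulating and local red cells match. Their expression varies with maturity and may shift near the wound, so compare the answer with your sections.

Until then, report enrichment in whole tissue, naming both erythrocytes and resident cells as possible sources. Avoid calling a blood contribution contamination. It may be functional, although no requirement for regeneration has been shown.

The evidence comes from one newt species, the red cell share of bulk signal is unmeasured, and other laboratories' results are mixed. Check whether the effect holds in your animals.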